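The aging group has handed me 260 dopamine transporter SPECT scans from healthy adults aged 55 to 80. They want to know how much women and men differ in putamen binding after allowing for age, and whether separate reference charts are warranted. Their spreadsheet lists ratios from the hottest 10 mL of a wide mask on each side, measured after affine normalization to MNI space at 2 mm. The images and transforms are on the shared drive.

I cannot fit the sex effect to this spreadsheet yet. Women have smaller heads on average, and striatal volume scales only as intracranial volume^0.4. Normalization therefore leaves their striata relatively large, so the hottest 10 mL represents a more intense fraction. That alone could create or exaggerate higher binding in women.

First I need each transform expressed from native to template millimeters, without voxel scaling. I will take DET = |det(A[:3,:3])| and make sure it rises as heads get smaller. Then I will re-extract each side using **round(1250 × DET^0.6)** voxels, divide their mean by reference uptake, and subtract one. Those values go into the age-and-sex model and any new charts.

To see whether it worked here, I will compare the old and new slopes against DET within each sex. They should become shallower. The exponent describes the whole striatum and may undercorrect the putamen, so I will also test whether any remaining sex difference survives adding DET as a covariate before I recommend separate charts.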